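Dim staining for the surface marker CD11b is easily taken to mean that macrophages make little of it. Yet cells lifted from their dish by long, warm Accutase digestion lose signal during the harvest, probably because the enzymes cut the marker as well as the cells' attachments.

Leaf cells can likewise seem short of the actin-organising complex ARP2/3. The detergent that admits antibodies also extracts the complex, probably because ordinary fixation anchors it poorly. In each case, preparation creates an absence that passes for biology.

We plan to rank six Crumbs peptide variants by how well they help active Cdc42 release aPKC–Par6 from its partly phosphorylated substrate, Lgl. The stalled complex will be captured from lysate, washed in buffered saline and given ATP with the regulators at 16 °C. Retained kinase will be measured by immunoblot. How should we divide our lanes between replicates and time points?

Replication helps only if the starting material retains the property under test. Cleaning a sample tends to remove its loosely held parts, however sound the remainder looks. Washing corresponds here to the digestion or detergent, and the vulnerable component is ADP left in the kinase after catalysis. Its exit is probably the step that the regulators accelerate. Once it has gone, ATP alone releases most of the kinase, so good and poor peptides will look much alike in every replicate.

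A cut marker cannot be put back, but a nucleotide can. Spend the first lanes on beads preincubated with 10 µM ADP and 10 mM MgCl₂, finding the loading time beyond which ATP-only release falls no further. Then load every batch that way, omit further washes, and start with 100 µM ATP plus regulators. Sample from zero to 15 minutes alongside an ATP-only control, and choose the replicate number from the scatter in those release rates.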